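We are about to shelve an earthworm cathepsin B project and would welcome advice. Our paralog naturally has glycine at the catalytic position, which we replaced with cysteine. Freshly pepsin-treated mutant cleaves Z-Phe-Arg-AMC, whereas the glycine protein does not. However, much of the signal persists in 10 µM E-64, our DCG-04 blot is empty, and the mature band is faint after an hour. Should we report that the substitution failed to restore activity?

Do not shelve it yet. Your most informative observation is that the mutant cleaves and its parent does not. Replacing the nucleophile leaves the paralog's other changes in place, so normal E-64 binding is not guaranteed. The fading band may reflect self-digestion, which could also help empty your blot. These explanations are tentative, but you can test rescue directly.

Make fresh, independent preparations of both proteins side by side. Expose them to immobilized pepsin at pH 4 and room temperature, and locate the activity peak with closely spaced samples over the first few minutes. Quench with 10 µM pepstatin A, pellet the beads, and measure initial slopes straight away at several enzyme concentrations. Run untreated zymogen, substrate alone, and a pepsin-only mock too.

Report restored activity if cleavage repeats, depends on processing and dose, and is absent from parent and mock. Back this up by digesting a protein with pepstatin present, and show that mature parent remains on a gel. Comparable cleavage by the parent would point to contamination. Weak inhibition and an empty blot would not reverse a positive verdict.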